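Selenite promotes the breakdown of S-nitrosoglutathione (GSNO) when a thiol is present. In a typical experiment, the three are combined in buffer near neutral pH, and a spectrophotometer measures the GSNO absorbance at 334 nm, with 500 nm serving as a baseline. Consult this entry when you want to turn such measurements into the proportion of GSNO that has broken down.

1. Take a spectrum of GSNO alone, then one every half minute for 30 minutes after mixing. From about 10 µM selenite upward, absorbance can fall and then return partway.
2. Compute 1 − A_min/A_start, where A is A334 − A500. Avoid the final plateau, because secondary products absorb there despite the baseline correction and can make complete breakdown appear half done.
3. State when the minimum occurred and whether the 334 nm band disappeared. If the trace rebounds, your estimate is a lower bound, because products may already be forming.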